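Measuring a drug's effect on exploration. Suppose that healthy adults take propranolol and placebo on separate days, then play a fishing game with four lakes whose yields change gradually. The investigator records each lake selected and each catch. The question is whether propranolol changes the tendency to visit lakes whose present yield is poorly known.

Habits outlast one trial and favour familiar lakes. With only a previous-choice bonus, a drug that weakens habit can therefore mask declining exploration. Instead, give each lake a trace H, initially zero, which moves a fraction α towards one when chosen and towards zero otherwise. Apply a softmax to β(μ + φU + ρH), where μ is the Kalman mean and U counts distinct lakes visited since that one. Let the drug shift both ρ and logit α hierarchically, alongside β and the target, φ. The count is provisional and should be cross-validated against Kalman uncertainty.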